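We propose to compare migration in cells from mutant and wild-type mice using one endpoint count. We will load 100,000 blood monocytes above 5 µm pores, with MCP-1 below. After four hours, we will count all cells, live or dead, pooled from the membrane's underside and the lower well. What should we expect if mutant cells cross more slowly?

A single tally standing in for a rate recalls the late thioglycollate count, which can look normal despite defective migration. There, poorly motile cells plausibly both reach and leave the peritoneum slowly, so that the changes cancel.

That requires a route by which arrivals escape the count, and this proposal has none. A cell that drops off the membrane lands in the well and is still included, as is one that dies after crossing. Reduced losses therefore cannot make up for reduced arrivals.

Expect a lower mutant count if crossing is slower. I recommend proceeding as written, comparing the totals between genotypes with each mouse as one replicate.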